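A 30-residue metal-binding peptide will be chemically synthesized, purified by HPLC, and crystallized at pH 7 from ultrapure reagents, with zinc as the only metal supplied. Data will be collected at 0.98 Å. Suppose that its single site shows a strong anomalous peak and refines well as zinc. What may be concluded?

Model answer: The element has been specified in advance, and a mistaken specification distorts whatever is fitted. Incorrect ion permeabilities, for example, make a voltage dye seem oversensitive without spoiling its calibration curve.

For that to happen here, another metal must have had a route into the site. An M17 aminopeptidase made in E. coli has one. It can keep the host's manganese at both sites despite EDTA and added zinc, and pass as slightly depleted zinc with a strong anomalous peak. Its assignment therefore needs fluorescence and data on both sides of the zinc edge.

This peptide, however, has never been inside a cell, and its reagents offer no competing metal. We may conclude that the site holds zinc. Complete the refinement as usual, with zinc scattering factors and restraints, and report the occupancy and coordination.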